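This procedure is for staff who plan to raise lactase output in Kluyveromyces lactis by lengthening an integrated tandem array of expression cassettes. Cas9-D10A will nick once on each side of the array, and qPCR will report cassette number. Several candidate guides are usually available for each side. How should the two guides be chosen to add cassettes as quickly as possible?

1. Finish engineering the locus first, because a guide's solo performance can change when the locus does.
2. Measure each guide alone, and keep the poor ones. At budding yeast's native CUP1 array, a moderate or almost inactive partner can serve a strong guide better than a second strong guide does. In K. lactis, treat this as a risk to check.
3. Build two or three pairs around your best guide, using the strongest guide on the other side and one or two weaker ones. Combining only the two winners could miss the fastest pair.
4. Induce triplicates side by side, including the single guides and a non-targeting control, so that all rates share the same conditions.
5. Divide cassettes gained by generations grown. Compare these rates directly, since a pair can exceed the sum of its members and still be slow.
6. Adopt a weaker partner if its pair adds more cassettes per generation. If the two strongest guides tie or win, use them.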